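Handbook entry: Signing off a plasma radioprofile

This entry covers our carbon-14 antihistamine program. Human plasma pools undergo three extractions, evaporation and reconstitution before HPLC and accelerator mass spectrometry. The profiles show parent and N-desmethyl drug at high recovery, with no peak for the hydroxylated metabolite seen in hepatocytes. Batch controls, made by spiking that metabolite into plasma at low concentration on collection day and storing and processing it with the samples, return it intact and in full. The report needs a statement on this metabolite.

A hurried report would call the metabolite absent, when the measurement supports a level below the detection limit. That ordinary reading holds here. A missing peak becomes misleading when a fragile hydroxylated metabolite turns into another, such as the N-desmethyl product, during lengthy preparation. Label recovery cannot expose that change, and fresh plasma must then be examined. Our controls show that the molecule itself survives the same storage and workup, so proceed with the existing profiles.

1. Locate the metabolite's retention window from the control, so that you inspect the correct fractions.

2. Establish the detection limit from background and the amount of plasma analyzed, because a negative result means little without it.

3. Report the metabolite as below that limit, and give the pooled interval, since the statement applies to those samples.

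4. Integrate the N-desmethyl peak as usual, because the hydroxylated metabolite does not feed it during preparation.

5. Cite the controls and sign off without further plasma analysis, as they already give reviewers the evidence of stability.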